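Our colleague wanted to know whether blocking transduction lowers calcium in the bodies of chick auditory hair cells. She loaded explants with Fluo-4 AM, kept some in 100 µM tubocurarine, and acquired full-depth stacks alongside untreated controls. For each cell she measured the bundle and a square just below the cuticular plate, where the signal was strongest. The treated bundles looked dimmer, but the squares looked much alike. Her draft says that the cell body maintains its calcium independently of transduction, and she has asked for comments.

Those squares sit in the zone richest in mitochondria and endocytic vesicles, and the dye was loaded as an AM ester. Organelles there appear to trap it, producing puncta that stay bright when transduction stops. Her squares could thus look unchanged despite a large cytosolic fall. Short loading at room temperature only lessens the problem.

She should remeasure the lower half of each cell. After reslicing along the long axis and checking for saturation, she can use bundle-to-base profiles from both groups to see where the puncta end. Each box should run from mid-soma to just inside the basal pole, starting lower in both groups if puncta intrude. She should reject extruding cells and splayed bundles by shape, since the drug also causes dimming, then divide mean intensity by the matched control mean. Bundles stay a separate measurement.

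Distance from the channels is no objection, probably because their closure hyperpolarizes the cell and shuts basolateral calcium channels. Basal fluorescence can be expected to fall by half or somewhat more. Her conclusion should wait for that measurement.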